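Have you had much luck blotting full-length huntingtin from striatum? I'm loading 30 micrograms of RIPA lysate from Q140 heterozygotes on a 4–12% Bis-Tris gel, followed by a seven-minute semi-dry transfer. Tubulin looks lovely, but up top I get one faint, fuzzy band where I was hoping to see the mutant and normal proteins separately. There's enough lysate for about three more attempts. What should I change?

The short transfer is the likeliest reason for the faint signal, and the gel run for the missing doublet. Huntingtin is about 350 kDa, so good tubulin tells you little about either. I'd change both at once.

1. Use a 3–8% Tris-acetate gel with its matching buffer. Run at 120 to 150 V, kept cool, until the 250 kDa marker is at least halfway down. Tubulin may run off, so normalize to total protein.
2. Stay at 30 micrograms, heated at 70°C for ten minutes in LDS buffer with fresh DTT. Boiling encourages aggregation.
3. Wet transfer to 0.45 micron PVDF overnight at 30 V and 4°C, with 10% methanol and about 0.02% SDS to help large proteins leave the gel.
4. Probe with MAB2166 or D7F7 at around 1:1,000 overnight. Expect a close doublet, with the upper, mutant band often fainter.

Rehearse with spare brain lysate if you can, and Coomassie stain the gel afterward. Protein left at the top means transfer is still incomplete. If transfer is good but you see smearing and lower fragments, suspect degradation, and use fresh protease inhibitors and single-use aliquots.

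If you still get one band, run longer and probe a duplicate lane with MW1 or 1C2, which favor expanded polyglutamine. A wild-type lane alongside makes the mutant band much easier to identify.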